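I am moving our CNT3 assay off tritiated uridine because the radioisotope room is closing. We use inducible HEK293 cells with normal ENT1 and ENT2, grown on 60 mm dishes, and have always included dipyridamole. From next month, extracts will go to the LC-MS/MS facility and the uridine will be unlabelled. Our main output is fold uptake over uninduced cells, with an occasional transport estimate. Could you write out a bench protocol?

The most important change is to reselect your inhibitor. Scintillation counting followed only the label you added. Mass spectrometry measures unchanged uridine from any source, including the cells themselves. Under these conditions dipyridamole can give the biggest induced-minus-uninduced difference and still the poorest ratio, because controls may climb several-fold. Blocked efflux of native uridine could explain this, though that has not been tested.

Make 50 nM nitrobenzylthioinosine (NBMPR), an ENT1 blocker, your default. It tends to preserve low controls, with no inhibitor a close second. The supporting evidence is limited to a single cell system, so include all three options in your first run.

1. Grow induced and uninduced cells on polyornithine-coated dishes, allowing triplicates, blanks and parallel dishes for protein.
2. Make uptake buffer from 125 mM NaCl, 4.8 mM KCl, 5.6 mM glucose, 25 mM HEPES-NaOH (pH 7.4), and 1.2 mM each of CaCl₂, MgSO₄ and KH₂PO₄.
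3. Leave the cells in 4 mL buffer at 37 °C for at least 20 minutes.
4. Switch to 2 mL warm buffer with 10 µM uridine plus 50 nM NBMPR, 5 µM dipyridamole or no inhibitor. Prepare matching blanks without uridine for each, and incubate for 10 minutes.
5. Rinse four times with 4 mL ice-cold buffer, then lyse in 1 mL methanol.
6. Convert the facility's results to pmol/min/mg protein. Look for an inhibitor that elevates its blank, which suggests endogenous uridine is being retained.
7. Divide induced by uninduced and keep the condition scoring highest. Avoid blank subtraction here, as it can remove half the denominator and make the result erratic.

For transport estimates, confirm linear uptake and calculate clearance as (induced rate − uninduced rate)/substrate concentration. Establish new pass limits from your own known-good batches. Whenever you change substrate, rerun the three conditions: gemcitabine controls need not rise with dipyridamole, which may then be the best choice.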